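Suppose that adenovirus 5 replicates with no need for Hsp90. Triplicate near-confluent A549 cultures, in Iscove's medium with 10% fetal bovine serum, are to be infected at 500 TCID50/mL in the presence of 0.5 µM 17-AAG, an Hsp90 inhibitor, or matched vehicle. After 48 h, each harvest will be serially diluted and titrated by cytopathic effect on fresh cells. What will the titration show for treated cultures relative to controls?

The treated cultures should give about the same titre as the vehicle controls. Cytopathic effect will disappear at about the same dilution in both series, within the ordinary scatter of an endpoint assay, which is roughly two- to threefold.

If the virus has no need for Hsp90, inhibiting it leaves entry, genome replication and assembly able to proceed. The inoculum is small relative to the number of cells, and 48 hours allows roughly one to two rounds of replication, so both harvests will consist mainly of newly made virus from the same starting dose.

Could 17-AAG lower the yield anyway by killing the host cells? For that to show clearly in this assay, it would have to destroy or disable well over half of the producing cells before they made their virus. At 0.5 µM over two days, its main effect on A549 cells is to slow proliferation, and extensive death is unlikely. Slower growth could make a large difference to cell numbers in a sparse culture, but these monolayers are already near confluence, so the controls have little room to pull ahead. Adenovirus also does not require a dividing culture, because its early proteins push the infected cell into a state that supports viral DNA synthesis. Even a loss of, say, 20% of the producing cells would lower the titre by only about 0.1 log, which is too little for this titration to resolve.

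Drug carried over in the harvest will be diluted along with the virus. At a thousandfold dilution it is at most 0.5 nM, so the fresh cells near the endpoint will report infectious virus normally.

Expect overlapping TCID50 values for the two sets of triplicates, with a treated-to-control ratio close to one.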